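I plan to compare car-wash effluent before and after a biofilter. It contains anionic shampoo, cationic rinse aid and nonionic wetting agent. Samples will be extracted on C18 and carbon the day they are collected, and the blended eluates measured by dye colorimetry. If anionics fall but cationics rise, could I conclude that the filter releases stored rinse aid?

Decay during storage is the usual worry, but same-day extraction largely removes it.

However, you are comparing mixtures whose backgrounds differ. When a background substance dampens detection, changing its amount mimics a change in the target. The vaccine preservative thimerosal similarly lowers antibody assay signals, possibly by damaging the reagents, and so distorts comparisons with preservative-free standards.

In seawater extracts, anionics mask cationics, while cationics inflate nonionics. I suspect that your filter could simply unmask rinse aid by removing shampoo, so a rise wouldn't prove release.

Leave the eluates unblended, because C18 favours anionics and carbon favours cationics. Redissolve each dried eluate in 4 mL of water, run all three assays on each, and sum the amounts afterwards. Before interpreting a rise, spike inlet and outlet extracts with cationic standard. Both should show full recovery if masking is gone.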